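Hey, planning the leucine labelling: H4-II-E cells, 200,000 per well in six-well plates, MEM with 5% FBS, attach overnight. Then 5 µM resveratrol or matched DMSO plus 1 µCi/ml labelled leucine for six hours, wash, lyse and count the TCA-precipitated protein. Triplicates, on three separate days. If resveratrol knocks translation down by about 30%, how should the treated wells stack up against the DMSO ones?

I'm starting from what the counts measure, which is labelled leucine built into protein over six hours, since washing and TCA precipitation remove the free amino acid. That tracks translation as long as the wells hold similar numbers of cells and the leucine pool has the same specific activity.

Could resveratrol lower the counts by killing or detaching cells? To mimic the whole effect, it would have to remove roughly a third of them, and do so early in the labelling. At 5 µM for six hours in serum, that seems very unlikely to me, as resveratrol toxicity generally takes tens of micromolar or more and longer exposure. Slower division can't contribute much either. With a doubling time of roughly a day, even complete arrest would lower the average cell number over the window by only about 10%. A look at the monolayers and a protein assay on the lysate would show any real loss.

I also wonder about the leucine pool. MEM contains about 0.4 mM unlabelled leucine, which dilutes the tracer but also holds its specific activity steady. The cells will use only a small share of it, and intracellular leucine exchanges with the medium within minutes, so a modest change in uptake or protein breakdown shouldn't distort a six-hour measurement much. I'd roughly expect thousands to tens of thousands of counts per minute per well, comfortably above background.

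So I'd expect the resveratrol wells to give about 70% of the TCA-precipitable counts in the DMSO wells, after subtracting background. If DMSO gives 10,000 cpm, treated wells should give around 7,000, with much the same ratio per microgram of protein. That takes the 30% as the average inhibition over the six hours, so a slow onset would give a somewhat smaller drop. I'd run it as planned and express each day's treated wells against that day's DMSO mean.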